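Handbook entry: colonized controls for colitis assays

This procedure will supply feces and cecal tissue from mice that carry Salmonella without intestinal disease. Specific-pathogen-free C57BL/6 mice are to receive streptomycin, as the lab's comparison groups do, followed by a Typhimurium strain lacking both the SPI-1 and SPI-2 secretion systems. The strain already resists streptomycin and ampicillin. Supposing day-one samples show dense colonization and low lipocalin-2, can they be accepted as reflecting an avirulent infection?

The usual reading attributes low lipocalin-2 to the strain, which can mislead when only SPI-2 is missing. Such mutants can cause little early inflammation after streptomycin, yet give about 100-fold more lipocalin-2 when 20 mg ampicillin is gavaged a day before infection. This strain also lacks SPI-1, however, and its lipocalin-2 stays low after either drug. The ordinary procedure applies.

1. Give 25 mg streptomycin by oral gavage. This opens the gut to colonization and keeps pretreatment matched to the comparison groups.
2. Collect feces 24 hours later, so that each mouse has its own lipocalin-2 baseline.
3. Gavage 5 × 10^7 CFU straight afterward, while colonization resistance is reduced.
4. Measure CFU and lipocalin-2 on day one. High counts rule out a failed inoculation, and lipocalin-2 below the working limit of 200 ng/g supports the absence of colitis.
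5. Record dense colonization with low lipocalin-2 as avirulent carriage, the expected result of losing both secretion systems. Accept those samples as controls and keep streptomycin.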